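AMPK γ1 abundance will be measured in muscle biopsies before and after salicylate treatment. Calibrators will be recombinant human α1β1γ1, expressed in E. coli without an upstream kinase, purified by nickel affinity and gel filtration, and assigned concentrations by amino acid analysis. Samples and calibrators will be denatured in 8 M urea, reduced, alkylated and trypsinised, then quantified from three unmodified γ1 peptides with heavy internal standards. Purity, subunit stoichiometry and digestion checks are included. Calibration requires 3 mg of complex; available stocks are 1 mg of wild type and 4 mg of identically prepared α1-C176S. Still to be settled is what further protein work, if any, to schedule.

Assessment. The wild-type stock falls 2 mg short of the calibration requirement, so the need for another preparation depends on whether α1-C176S complex can supply the same measurand. The instrument reports light-to-heavy ratios for three γ1 peptides. A suitable calibrator must therefore contain a known amount of γ1 and release those peptides in the same proportion as the biopsy protein does.

The substitution lies in α1, leaving the γ1 sequence and its cleavage sites untouched. It could alter kinase regulation, redox sensitivity or local folding, but the complex will be denatured in 8 M urea, reduced and alkylated before trypsin is added. Any persistent effect on peptide release would be exposed by the planned digestion checks. The altered α1 peptide is not monitored, and any ionisation interference from it would affect light and heavy γ1 peptides alike.

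Concentration assignment offers a more plausible route to bias, because amino acid analysis counts all protein present. Replacing one sulfur with oxygen changes the mass by 16 Da in a complex well over 100 kDa, which is negligible. Contaminants or a deficit of γ1 would matter more, but both stocks were prepared identically, and purity and stoichiometry are already being measured. Those results apply directly to whichever stock is used.

The absence of an upstream kinase leaves the α1 activation loop unphosphorylated, whereas muscle AMPK is partly phosphorylated and salicylate may increase that fraction. This would matter for an activity or phosphopeptide assay. Here, neither α-subunit phosphorylation nor drug binding at the α–β interface should influence recovery of unmodified γ1 peptides from denatured material. For the same reason, the different α and β partners of γ1 in muscle do not require separate calibrators.

Calibration will use 3 mg of the existing α1-C176S complex, leaving 1 mg in reserve and the wild type untouched. Confidence in this choice is high, since the difference between the stocks has no credible route to the measured ratios. No further protein work will be scheduled.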